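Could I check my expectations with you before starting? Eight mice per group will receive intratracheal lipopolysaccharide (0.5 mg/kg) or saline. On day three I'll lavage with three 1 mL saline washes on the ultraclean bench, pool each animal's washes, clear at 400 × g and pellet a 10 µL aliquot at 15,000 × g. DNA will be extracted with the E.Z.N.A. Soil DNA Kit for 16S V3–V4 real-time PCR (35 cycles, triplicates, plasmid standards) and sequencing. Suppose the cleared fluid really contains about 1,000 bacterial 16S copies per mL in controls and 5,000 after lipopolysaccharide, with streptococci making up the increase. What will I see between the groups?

The step to look at first is the 10 µL aliquot. At your assumed concentrations, it holds just 10 copies from a control and 50 after lipopolysaccharide. Since bacteria carry several 16S genes each, that is only a handful of cells. The tube, invisible pellet, inhibitor removal and column all lose some. Even with perfect recovery, using roughly 2–5 µL of a 50–100 µL eluate gives about 0.2–1 versus 1–5 copies per reaction.

Those same materials also add DNA. Sterile saline, beads, extraction buffers, columns and polymerase can all carry bacterial sequences, which an ultraclean bench cannot remove. Background would need to be below about one copy per reaction to leave your contrast intact, whereas tens to hundreds is a reasonable rough expectation. The lipopolysaccharide may also contain DNA from its source bacterium, although that is a lesser concern three days later.

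You will most likely see no convincing difference between groups. Both will give late or undetectable amplification resembling blanks, and any libraries will be dominated by reagent organisms such as Ralstonia or Pseudomonas. Streptococci may appear sporadically, but you will not recover the fivefold increase.

Pellet nearly all the recovered lavage instead. Roughly 2.5 mL would supply 2,500 versus 12,500 copies. Use a low-biomass extraction with a small elution volume, and carry saline through the catheter and whole procedure as a blank. Include extraction blanks, the lipopolysaccharide stock and a bacterial dilution series to confirm that you exceed background, and add a Streptococcus-specific qPCR.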